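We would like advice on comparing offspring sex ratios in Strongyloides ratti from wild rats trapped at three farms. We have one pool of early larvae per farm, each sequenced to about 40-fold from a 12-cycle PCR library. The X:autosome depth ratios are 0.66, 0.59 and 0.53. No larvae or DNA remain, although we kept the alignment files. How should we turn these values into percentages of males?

Your first farm may have almost no males. Amplified DNA from XX S. ratti can give a ratio of roughly 0.68, a deficit attributed to the X being about two percentage points richer in AT. Treating females as 1 would then inflate all three estimates. Without matched females, estimate their baseline separately for each library.

1. Tile the uniquely mappable genome with windows about one fragment long.
2. Find the mean autosomal depth within each narrow GC class.
3. Assign that expected depth to X windows of the same class, omitting classes with scant autosomal data.
4. Divide mean expected X depth by mean autosomal depth to obtain b, and recompute your observed ratio, R, on the retained windows.
5. Report 200(1 − R/b) percent males, assuming similar DNA yields per larva.

Look for a consistent corrected ratio across GC classes and X scaffolds. Not every group finds this bias, and the correction is unproven, so verify it when you can on fresh, identically processed infective larvae. Being female, they should correct to about 1.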